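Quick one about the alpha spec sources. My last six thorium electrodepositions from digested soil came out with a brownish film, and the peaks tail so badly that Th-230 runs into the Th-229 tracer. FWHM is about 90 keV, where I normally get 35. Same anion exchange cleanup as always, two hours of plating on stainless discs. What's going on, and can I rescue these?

Most likely iron is getting through the column and plating with the thorium, making a thick source. You can usually rescue these, since the tracer corrects for losses during rework.

The causes, likeliest first, are:

1. Iron carryover, especially with a new soil or larger aliquot. Wash with another three to five column volumes of 8 M nitric acid, or run a second column.
2. Organic residue from the soil or resin. Ash the eluate with nitric acid and peroxide, then fume with sulfuric acid until colourless.
3. Plating trouble, such as wrong pH or corroding discs. Make fresh electrolyte, adjust to about pH 2 for a sulfate bath, and clean the anode.

To separate these, plate tracer directly, alongside tracer taken through the column. If both are brown, suspect the plating, and if only the second is, the resin or column reagents. Two clean discs point to the soil.

For the rescue, try one disc first. Strip it in warm nitric acid, recount it to confirm removal, then wet ash, repeat the column and replate. Don't flame it beforehand, as that makes thorium harder to strip.

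If the film returns, microprecipitate the purified fraction as fluoride with about 50 µg of cerium onto a 0.1 µm filter. Avoid reporting the present spectra, because Th-229 tailing inflates Th-230.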